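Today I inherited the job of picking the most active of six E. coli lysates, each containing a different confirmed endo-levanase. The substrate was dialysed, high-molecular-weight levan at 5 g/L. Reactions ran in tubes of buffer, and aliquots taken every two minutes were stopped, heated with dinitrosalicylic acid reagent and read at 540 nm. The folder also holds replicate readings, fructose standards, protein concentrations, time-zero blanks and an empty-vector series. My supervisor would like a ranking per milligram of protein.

Is there any reason to distrust the ordinary calculation? Levanase results can mislead when activity is judged from the look of unstained levan agar. Partial digestion can make that agar cloudier, so someone counting only clear halos can miss active clones, and plugs must be checked by chromatography.

These reactions, however, were sampled from tubes and assayed with dinitrosalicylic acid. The colour reports reducing ends, and each cut adds one, whether the fragments are long or short. Nobody judged activity by clearing, so the usual initial-rate analysis is right.

1. I will fit absorbance against concentration for the fructose standards and make sure that the sample readings lie within the linear range.
2. I will subtract each reaction's time-zero blank and convert the remaining absorbance to fructose equivalents, allowing for any dilution.
3. I will plot concentration against time and fit the early, straight portion. Including points after the curve bends would understate the fastest lysates. If a reaction has no straight portion, I will repeat it with less lysate.
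4. I will subtract the slope of the empty-vector series, matched for protein, to remove background release.
5. I will multiply the corrected slope, in µmol per mL per minute, by the reaction volume in mL and divide by the milligrams of protein in that reaction. This gives specific activity in µmol per minute per milligram.
6. I will rank the means and show the spread of the replicates, leaving lysates tied where the data cannot separate them.

Because these are crude lysates, the ranking reflects how much enzyme each culture made as well as how fast that enzyme works. I will say so under the table. The folder already holds what this question needs, and I can start on the standard curve now.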